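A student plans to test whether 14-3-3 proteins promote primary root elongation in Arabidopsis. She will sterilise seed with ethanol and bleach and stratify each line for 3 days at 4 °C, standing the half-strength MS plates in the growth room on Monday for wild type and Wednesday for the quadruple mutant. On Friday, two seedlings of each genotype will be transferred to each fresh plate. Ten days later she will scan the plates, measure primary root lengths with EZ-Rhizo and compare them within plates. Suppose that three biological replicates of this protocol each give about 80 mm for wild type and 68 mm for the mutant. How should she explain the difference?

I'll lay out the calendar first, because root length depends on both growth rate and time spent growing. Stratified seeds effectively start their clock when they reach the warm growth room. Wild type starts on Monday and the mutant on Wednesday, so at Friday's transfer they are four and two days old. At scanning, they are fourteen and twelve days old.

Is two days enough to account for 12 mm? Dividing 80 mm by fourteen days gives about 5.7 mm per day, and dividing 68 mm by twelve gives about 5.7 as well. If I allow roughly two days for germination, I get 6.7 and 6.8 mm per day. Either way, the head start predicts essentially the whole gap. Comparing within plates removes plate differences but leaves the age difference intact, and all three replicates repeat it.

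I also wonder about moving two-day-old seedlings, whose radicles have barely emerged and may respond differently to handling. That could slow them, but there is no remaining deficit for damage to explain. Could she rescue the comparison by subtracting length at transfer? Only partly, since young roots accelerate as their meristems enlarge, so the older seedlings would still tend to gain more over the same ten days.

I would explain the difference as most likely due to the mutant being two days younger. These numbers give no evidence that 14-3-3 proteins promote elongation, although they don't exclude a small effect. She should stratify both lines together, move them into the growth room on the same day, record radicle emergence and transfer seedlings of matched age, at about four days. Marking the root tips at transfer and every day or two afterwards would then let her compare elongation rates directly. I expect most or all of the 12 mm gap to disappear.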